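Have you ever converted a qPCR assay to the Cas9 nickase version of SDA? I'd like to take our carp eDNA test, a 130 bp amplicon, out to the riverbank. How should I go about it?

I haven't done bench work myself, but I'd keep your locus and redesign the oligos.

1. Pick two or three guide pairs on opposite strands, PAMs facing outwards, nicking roughly 100 to 200 bp apart. Check them against local cyprinids.
2. Use H840A Cas9. Give each primer a 5′ Nb.BbvCI tail, about 16 bases complementary to the released flap, and a 3′ overhang continuing inwards until its own Tm exceeds 50 °C, usually 15 to 25 bases. Exponential amplification needs this because the first copies apparently stop at the opposite Cas9 and can pair only with the overhang.
3. Add Klenow exo minus, Nb.BbvCI and gp32, and run at 37 °C for 60 to 90 minutes, starting with synthetic template.
4. Compare against qPCR on filtered river extracts, including spikes for inhibition and field blanks.
5. Read with a sequence-specific fluorescent probe in closed tubes to limit carryover.

Avoid boiling extracts, since Cas9 needs duplex DNA. If you need it this season, RPA or LAMP is safer, and both come freeze-dried.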